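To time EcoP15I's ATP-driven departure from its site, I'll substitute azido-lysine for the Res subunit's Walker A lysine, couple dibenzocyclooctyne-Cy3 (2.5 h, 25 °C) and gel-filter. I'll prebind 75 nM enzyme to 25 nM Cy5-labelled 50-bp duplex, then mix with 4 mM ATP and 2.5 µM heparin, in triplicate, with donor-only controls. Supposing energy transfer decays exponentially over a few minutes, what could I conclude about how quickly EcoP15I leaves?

EcoP15I recognises its site through the Mod subunits, and the helicase-like motor in Res then hydrolyses ATP to switch the enzyme into a state that slides away along the DNA. Heparin captures enzyme that comes off, so loss of energy transfer should time departure, provided the labelled protein still works normally.

So could the substitution and dye impair it? At a surface position away from the DNA and the active site, I'd expect little effect. But the Walker A lysine contacts ATP's β and γ phosphates and is essential for efficient hydrolysis. Even replacing it with arginine usually cripples such motors. Azido-lysine removes the positive charge, and the coupling then attaches a bulky ring system and dye at the nucleotide pocket. Any molecules that escape labelling still lack the lysine. I'd expect essentially the whole preparation to be ATPase-dead, and 4 mM ATP won't rescue it.

Would the experiment reveal that? Probably not, because Mod should still bind the site, and you could get a perfectly respectable starting signal. The complexes would then dissociate spontaneously, perhaps helped by heparin, giving a reproducible exponential decay. Donor-only controls account for changes in Cy3 itself, but cannot tell you whether ATP caused the departure.

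A decay over a few minutes would therefore most likely measure ATP-independent dissociation of an inactive mutant. It wouldn't tell you how quickly functional EcoP15I leaves with ATP, which could be much faster. Mixing with heparin alone should give much the same curve.

I'd restore the lysine and move the label to an exposed, non-conserved position within transfer range of the Cy5, perhaps on Mod. Check that the labelled enzyme has near wild-type site-stimulated ATPase activity and cleaves a suitable two-site substrate, then measure departure with and without ATP, using stopped-flow to capture events lasting only seconds.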